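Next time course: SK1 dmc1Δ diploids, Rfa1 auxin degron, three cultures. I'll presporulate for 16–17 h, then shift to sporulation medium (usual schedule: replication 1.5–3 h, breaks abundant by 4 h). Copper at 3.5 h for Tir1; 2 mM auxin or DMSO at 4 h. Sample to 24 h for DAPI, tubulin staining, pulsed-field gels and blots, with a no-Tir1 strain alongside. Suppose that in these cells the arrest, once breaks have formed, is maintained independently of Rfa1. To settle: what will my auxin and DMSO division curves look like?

I'll follow a cell from the medium shift to the DAPI count. It replicates at about 1.5–3 h, makes and resects breaks, and stalls in prophase because it lacks Dmc1. Tir1 induction begins at 3.5 h, and Rfa1 falls after 4 h. If maintaining arrest doesn't need Rfa1, that cell keeps Ndt80 inactive and is counted as mononucleate in either arm.

Could depletion catch it still replicating? RPA is essential there, and a straggler might stall or fail to form breaks and establish the usual arrest. But auxin arrives about an hour after bulk replication ends, with breaks already abundant. A large part of the culture would have to run well behind schedule to reshape the curve. Even then, cells with unfinished replication would tend to remain mononucleate. I would allow for a few escapees at most.

Next I ask where the breaks could go. Repair from the sister chromatid would remove the reason for arrest, but Rad51 is restrained while Mek1 remains active, and losing RPA should hinder orderly repair. Unprotected single-stranded DNA might instead be degraded, changing the pulsed-field smear. For that to mimic division, whole nuclei would have to break into separate masses in many cells. Some deterioration by 24 h is possible, but the tubulin time course should distinguish it from a wave of real divisions.

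I therefore expect two low, flat, essentially overlapping curves. With either auxin or DMSO, most cells will keep one nucleus and form no meiotic spindle through 24 h, with perhaps a little late leakage, roughly 10% or less. The no-Tir1 strain should look the same. Blots showing strong Rfa1 depletion and gels showing persistent broken chromosomes will let me read those flat curves as continued arrest despite Rfa1 loss.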